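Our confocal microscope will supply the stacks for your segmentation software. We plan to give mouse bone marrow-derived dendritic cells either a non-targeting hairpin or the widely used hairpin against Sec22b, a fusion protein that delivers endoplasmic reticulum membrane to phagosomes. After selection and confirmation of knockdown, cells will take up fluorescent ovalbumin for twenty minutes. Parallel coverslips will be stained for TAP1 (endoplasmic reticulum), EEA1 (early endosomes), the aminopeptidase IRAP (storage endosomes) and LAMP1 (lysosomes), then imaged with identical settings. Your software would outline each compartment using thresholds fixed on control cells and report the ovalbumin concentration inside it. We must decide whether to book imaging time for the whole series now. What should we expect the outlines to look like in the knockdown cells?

A fixed threshold outlines the same compartment in both groups only if its marker stays about equally bright. Identical microscope settings keep the instrument constant, but they cannot guarantee that the cells still make and distribute their markers normally.

Viral transduction and selection can change dendritic cell maturation, and with it the endosomes, but the non-targeting cells undergo both, so that should largely cancel. Altered ovalbumin uptake would change the signal inside the outlines without moving them, since they come from separate channels. Neither is a reason to delay.

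The knockdown itself reaches further. Besides supplying phagosomes, Sec22b supports fusion between the endoplasmic reticulum and Golgi. IRAP and LAMP1 are membrane proteins that must travel that route, so days of depletion could reduce their delivery or abundance. TAP1 stays largely in the reticulum, and EEA1 is recruited from the cytosol, making them less directly exposed, although both depend on organelles whose membrane balance may be disturbed. This hairpin also has off-target effects that a non-targeting control cannot reproduce. Confirming the loss of Sec22b therefore does not establish that any of our four markers is intact.

If a marker dims, much of its compartment falls below the threshold. A structure at one and a half times the cutoff disappears when its staining halves, while brighter structures shrink to their cores. We would then measure ovalbumin in a small, selected remnant and could mistake that for rerouting of antigen. Lowering the threshold afterwards would not help if the staining approached background.

Our forecast is a substantial risk of shrunken, fragmented or missing outlines in the knockdown cells, possibly for several markers, though we cannot say confidently which ones. We should hold off booking the whole series and first image one small batch of both groups with all four stains, comparing marker intensity and outlined volume per cell. The full booking can follow for those markers that still identify their compartments reliably.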